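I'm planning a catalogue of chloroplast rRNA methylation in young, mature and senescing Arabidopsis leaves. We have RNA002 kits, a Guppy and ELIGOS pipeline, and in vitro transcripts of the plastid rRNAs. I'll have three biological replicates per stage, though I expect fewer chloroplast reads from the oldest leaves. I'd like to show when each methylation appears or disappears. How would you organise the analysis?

Begin by establishing which sites you can see. In E. coli, at least one wild-type strain gives a call at 23S m6A2030 with this pipeline but none at m6A1618, the three rRNA m5C sites or m4Cm1402, although they are modified. Groups have reported differing results, and chloroplasts need their own check. Otherwise, undetectable sites could enter your catalogue as unmethylated, and thin coverage could pass for loss during senescence.

1. Choose a wild-type reference stage, such as mature leaves, and process all stages identically. Record every blank as undetermined to begin with.

2. Where a stage lacks a call, require at least 20 reads at that position. Downsample each reference replicate to that depth and run it separately against your transcripts. This is the crucial step for your oldest leaves.

3. Inspect 10 nucleotides on either side for displaced signals or spillover. If all reference replicates are called and no neighbour explains it, list a candidate stage-specific absence. If not, use another method.

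4. For suspected m6A, try SELECT qPCR. The E. coli recipe uses 100 ng of total RNA, normalisation to a nearby unmodified A, and a delay of at least one cycle against unmodified or knockout RNA. Confirm that it works on your reference leaves. It detects both bacterial sites, one only marginally. Whether it resolves partial loss is still open, and similar nanopore error rates won't rule out a gradual decline.

5. For suspected m5C, try CHEUI, starting with a stoichiometry difference of at least 0.1, adjusted P of at most 0.05, and probability of at least 0.9999 in leaf RNA and below 0.999 in the transcripts. In E. coli, these settings recover two of the three m5C sites, while the third and m4Cm1402 need looser ones. Adjacent bases and other cytidine modifications get flagged too, so establish the chemistry separately.

Sequence the mature leaves first, and build your developmental timeline from sites that pass the depth test and whose changes a second assay confirms.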